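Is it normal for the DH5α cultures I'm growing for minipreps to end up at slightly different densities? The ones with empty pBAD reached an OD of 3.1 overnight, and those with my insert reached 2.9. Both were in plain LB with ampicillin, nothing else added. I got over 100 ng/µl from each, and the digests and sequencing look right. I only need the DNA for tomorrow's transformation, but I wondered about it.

Yes, that's completely normal. An OD of 3.1 against 2.9 is a difference of about 6%, which you could easily see between two tubes of the same culture. Small differences in inoculum, aeration or the dilution you made for the reading are enough to account for it.

It doesn't suggest your insert is harming the cells. With no arabinose, the pBAD promoter is essentially off, and your good yields, correct digests and sequencing show that you have the DNA you wanted.

Go ahead with tomorrow's transformation. About 1 to 10 ng is plenty for chemically competent E. coli, so 1 µl of a 1:20 dilution will do. Intact plasmid can give a crowded plate, so spread a tenfold dilution of the recovery as well to be sure of single colonies. The preps will be fine in the fridge overnight, or at −20 °C for longer.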